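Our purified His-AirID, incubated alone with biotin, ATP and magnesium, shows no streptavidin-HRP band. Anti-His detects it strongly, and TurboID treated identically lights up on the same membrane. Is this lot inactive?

Not necessarily, and I wouldn't discard it on this result. Unfused AirID normally gives no detectable self-biotinylation band even when active, possibly because it lacks accessible lysines. TurboID labels itself readily, so it only shows that your detection works. It also often comes out of E. coli already biotinylated, so its band may predate your reaction. A lane of untreated TurboID will show that.

Give AirID a substrate instead. The quickest test is an AviTag fusion that isn't already biotinylated and runs well clear of AirID (about 35 kDa plus tags). Try 5 µM substrate, 0.5 µM enzyme, 50 µM biotin, 1 mM fresh ATP and 5 mM magnesium chloride at pH 7.5 to 8, and sample after 1 h, 3 h and overnight at 26 to 37 °C. Include controls without ATP and without enzyme. Use wild-type BirA as the positive control, since TurboID may not label AviTag, and keep it a few lanes away so it doesn't swamp a weak signal.

An ATP-dependent band on the substrate means the lot is catalytically active. To confirm proximity labelling, use an AirID fusion with a known binding partner, against a nonbinding control. BSA can serve as a rough substrate for the free enzyme, but weak labelling there is inconclusive.

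If BirA labels the AviTag substrate and AirID doesn't, exchange the AirID into fresh buffer with modest salt, spin out any aggregates and repeat. If it still fails, check the plasmid sequence and make a new prep, since anti-His detects misfolded protein just as well.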